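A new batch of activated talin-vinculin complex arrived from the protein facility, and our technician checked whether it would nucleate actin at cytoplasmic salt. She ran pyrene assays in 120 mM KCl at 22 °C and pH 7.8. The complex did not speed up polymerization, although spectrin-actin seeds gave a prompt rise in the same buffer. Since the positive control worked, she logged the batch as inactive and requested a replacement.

The replacement request is premature. Seeds demonstrate that the actin can elongate, but they say nothing about whether good talin-vinculin could nucleate in this buffer. It probably could not, since high salt screens its electrostatic interactions and a cool, alkaline mixture does little to encourage new filaments.

Two runs will be more informative. To judge the batch, she should use 25 mM KCl, pH 7.8 and 20 °C, where active complex stimulates strongly. To judge performance in cell-like conditions, she must change three settings at once, to 100 mM KCl, 37 °C and pH 7.0. Heat and lower pH promote assembly, so nucleation can survive salt that would otherwise hide it. She should set the pH in warm buffer and verify the temperature of the sample itself.

In each run, she should divide the steepest slope with complex by that of actin alone, with single-protein controls alongside. Only if both ratios stay near one should she suspect a bad preparation or incomplete activation. Whether activity extends to 120 mM is uncertain and needs its own warm, neutral run.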